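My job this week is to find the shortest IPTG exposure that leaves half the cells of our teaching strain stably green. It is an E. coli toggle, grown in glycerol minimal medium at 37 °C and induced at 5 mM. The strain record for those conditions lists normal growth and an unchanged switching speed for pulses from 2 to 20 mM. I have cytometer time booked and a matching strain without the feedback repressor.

Is a simple time course enough? It can mislead when the dose has been borrowed from continuous induction and nobody knows whether more would flip the switch faster. Then an apparent minimum of hours may mostly reflect weak induction, and concentration has to be varied along with time.

Here the record already covers that. It describes switching speed during pulses, in my strain and my medium, and 5 mM sits within a flat range extending to four times that dose. More IPTG should gain me nothing. I will keep 5 mM and vary only the duration.

I will start with an exponentially growing culture in the off state, set some aside uninduced, and add IPTG to the rest. Samples come out at 15, 30, 60, 120 and 240 minutes, and one portion stays in inducer as a positive control.

Each timed sample gets two washes and the same recovery period, long enough for several doublings in plain medium. The strain without feedback goes through all of this alongside. It should finish off. If it is still green, I need better washing or longer outgrowth before I can call anything memory.

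On the cytometer, I will place the gate using the uninduced cells and count the fraction above it. Cells that have latched may be noticeably dimmer than those still in IPTG, and they count all the same.

The first sample with at least half its cells on, together with the sample before it, brackets the answer. I will repeat with closer times in that interval, using independent cultures. Then I will keep the switched cells under classroom conditions to check that they stay green until the students would look at them.

I will write down the shortest passing exposure with the 5 mM concentration, the fraction on and the time since washout. That one series is all the job needs.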